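Does finding nothing mean that nothing was ever there? In worm embryos, assembly of the enzyme that unwinds DNA is often judged by blocking its removal and inspecting chromosomes later, at division. Yet enzyme that assembles without switching on can be gone by then, possibly because it is unstable. Only imaging as replication starts reveals it. Any temporary state can be missed by an observation that comes after it.

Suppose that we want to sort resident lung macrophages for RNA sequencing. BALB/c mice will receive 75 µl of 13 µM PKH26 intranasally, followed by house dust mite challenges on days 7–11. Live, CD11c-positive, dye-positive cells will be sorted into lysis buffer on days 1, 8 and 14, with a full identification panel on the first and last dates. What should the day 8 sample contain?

The middle sample's purity is being inferred from other days. Like the dividing worm embryo, the day 14 lung may no longer show what was present earlier. In this model, dendritic cells become dye-positive during the challenge week, perhaps by engulfing labeled cells, and the signal later subsides. They also express CD11c, so expect macrophages with a possible admixture of dendritic cells, whose transcripts could be misread as macrophage reprogramming.

Specificity must therefore be tested in allergen-exposed mice during the challenges. Saline controls cannot establish it, and neither can monocytes or granulocytes, which stay negative. Run the full panel on three or four mice per group on day 8, setting thresholds with an exposed, undyed mouse. Require CD64 and MerTK in the sort gate before selecting on dye. Finally, expect labeling of cells gated as interstitial macrophages too. This is no failure of delivery, so measure each compartment's starting fraction on day 1.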